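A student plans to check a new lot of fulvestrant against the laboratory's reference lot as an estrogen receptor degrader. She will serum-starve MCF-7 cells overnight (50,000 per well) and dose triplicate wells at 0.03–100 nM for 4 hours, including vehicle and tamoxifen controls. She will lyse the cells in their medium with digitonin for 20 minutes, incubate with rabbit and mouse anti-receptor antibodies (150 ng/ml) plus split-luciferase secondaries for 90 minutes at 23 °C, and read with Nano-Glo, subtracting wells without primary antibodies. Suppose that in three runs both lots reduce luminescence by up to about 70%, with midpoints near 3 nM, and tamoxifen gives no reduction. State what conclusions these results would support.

If this comparison misled her despite clean controls, the likeliest place would be the step between losing light and losing receptor. The signal requires two antibodies to reach the same receptor, and fulvestrant both changes its conformation and immobilises it in a poorly soluble nuclear fraction before degradation. Digitonin is mild, so some surviving receptor could be less accessible. Tamoxifen argues against simple masking by ligand occupancy, but it does not immobilise the receptor in the same way.

How much would that matter here? Nothing is spun down or washed away, and fulvestrant is well established to degrade much of the receptor in MCF-7 cells within four hours. A 70% fall at low nanomolar concentrations fits that behaviour. Reduced accessibility might contribute to the exact percentage, but to pass a bad lot it would have to reproduce both the reference midpoint and plateau without normal degradation. That is implausible for another lot of the same compound.

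The other possibility is cell loss or luciferase inhibition, since the drug remains in the lysate and subtracting wells without primary antibodies would correct neither. However, four hours is too short for fulvestrant's growth effects to matter, detached cells remain in the well, and substantial reporter inhibition at a few nanomolar is unlikely. Neither is a credible source of a 70% drop.

She can conclude that the new lot matches the reference in potency and maximal effect as an estrogen receptor degrader, within this assay's precision, with a midpoint near 3 nM and about 70% loss of detectable receptor at four hours. Tamoxifen behaves as expected for a ligand that binds without degrading. The results support accepting the lot for this use. They do not establish chemical purity or independently demonstrate proteasome dependence, but neither is needed for this functional comparison.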